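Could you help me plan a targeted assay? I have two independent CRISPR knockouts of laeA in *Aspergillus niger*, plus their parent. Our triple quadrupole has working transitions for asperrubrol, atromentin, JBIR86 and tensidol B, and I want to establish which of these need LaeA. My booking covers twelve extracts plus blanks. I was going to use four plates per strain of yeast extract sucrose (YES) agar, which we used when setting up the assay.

Spend those twelve extracts on Czapek yeast autolysate (CYA) agar instead. Three of your targets, asperrubrol, atromentin and JBIR86, need LaeA on CYA but are still made without it on YES. However sensitive your instrument is, it cannot detect a loss that the medium has prevented. Why YES bypasses the regulator is unknown.

1. For one liter of CYA, combine 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar, then autoclave.
2. Inoculate four plates per strain and keep them dark at 25 °C for seven days.
3. Cut three plugs from each plate and extract them with ethyl acetate, dichloromethane and methanol. Dry the extracts and take them up in methanol.
4. Confirm that the parent makes each target. Anything missing from all three strains remains untested.
5. Divide each knockout's mean peak area by the parent's, looking for rises as well as falls. Add a full scan if you can, since your transitions will miss compounds such as aspernigrin A that appear when LaeA is lost.
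6. Accept a hit only when both knockouts agree or complementation reverses it.
7. Measure culture pH. Losing LaeA impairs acidification, so if the strains differ, repeat at controlled pH to test for an indirect effect.

State your conclusions as applying to CYA. With a second booking, add YES to test for the bypass in your own strains, since the evidence for it comes from one laboratory lineage and one incubation time. Liquid nitrate minimal medium can expose further changes, but it cannot replace the plates, because atromentin and JBIR86 may be undetectable in liquid. If an expected loss fails to appear, try a leaner medium before calling that compound independent.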